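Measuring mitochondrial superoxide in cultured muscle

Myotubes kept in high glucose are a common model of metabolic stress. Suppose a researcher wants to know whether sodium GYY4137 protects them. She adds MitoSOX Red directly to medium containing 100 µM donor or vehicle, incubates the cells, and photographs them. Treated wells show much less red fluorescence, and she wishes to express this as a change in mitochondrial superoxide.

The comparison holds only if both groups received equal amounts of working probe. GYY4137 can quench MitoSOX when the two share worm culture plates, making lost dye resemble lost superoxide. The evidence is limited, the chemistry is unknown, and the effect may differ in culture medium. The researcher should therefore test the reagents without cells and keep treatment apart from staining. Unstained cells and an oxidant-only control cannot settle the matter, because neither contains both donor and dye.

Begin with four sets of cell-free wells containing vehicle, donor, dye plus vehicle, and dye plus donor. Match the experiment's medium, concentrations, mixing order, and incubation time, and compare color and fluorescence. Since unoxidized MitoSOX is faint, repeat the set in buffer with xanthine and xanthine oxidase to supply superoxide. Then calculate:

Retained signal = (dye with donor − donor alone) / (dye with vehicle − vehicle alone).

A result below one by more than replicate variation means the reagents cannot reliably be used together.

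Next, treat fresh myotubes without dye. Wash them three times and load both groups from one batch of donor-free MitoSOX solution, at a concentration established for these cells. Protect them from light and choose the shortest loading time that lifts vehicle cells clearly above autofluorescence, as the donor's effects may wane after removal. Rinse away excess dye, photograph at constant settings, and measure raw images. This sequence is a reasoned adaptation and requires a pilot.

Include wells given donor only moments before washing. They should match vehicle wells, although a match does not exclude interference from donor held inside treated cells. Measure membrane potential in sister wells, because depolarization reduces probe uptake. Finally, regard readings near background as possible probe failure, and accept a decrease only with support from an independent readout, such as a genetically encoded mitochondrial redox sensor.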